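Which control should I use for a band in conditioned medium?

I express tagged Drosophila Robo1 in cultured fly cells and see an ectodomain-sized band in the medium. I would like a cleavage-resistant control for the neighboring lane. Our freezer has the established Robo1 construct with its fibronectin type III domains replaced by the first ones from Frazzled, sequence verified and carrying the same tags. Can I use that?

Yes, use it. Trouble arises when that design is moved to a different receptor. In Robo3, for instance, it leaves cleavage intact in cultured cells and disrupts RPTP69d binding, so fresh mapping is needed. You are working with Robo1, the receptor this swap is known to protect, and have no reason to redesign it.

Transfect it alongside wild type at similar expression, collect medium over the same interval, and blot the lysates too. If your band comes from shedding, it should be much weaker or absent with the chimera.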